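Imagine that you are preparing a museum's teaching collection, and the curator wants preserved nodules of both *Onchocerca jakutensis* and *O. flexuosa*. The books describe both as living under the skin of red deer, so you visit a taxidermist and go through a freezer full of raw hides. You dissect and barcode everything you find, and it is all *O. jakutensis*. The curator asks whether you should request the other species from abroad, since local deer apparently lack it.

What would catch a parasitologist's ear is the taxidermist's freezer. Everything in it has already been pulled off a carcass. Now, "subcutaneous" sounds like one place, but skinning divides that place in two. The *O. jakutensis* nodules cling to the hide. The *O. flexuosa* nodules sit mainly in the fascia of the back muscles, so they generally travel with the venison. You could empty several more freezers and still miss a worm that is common in the nearest wood.

So go to where the deer are skinned, and get there before the trimming starts. Keep each hide with its carcass. Look over the inside of the hide, especially the lower back and thighs. Then turn to the carcass and follow the fascia from shoulder blades to sacrum and down the thighs. Put the animal, surface and region on every jar. Confirm each name through morphology and cox1 or nd5, because the separation need not be perfect and may vary with the skinner. Meanwhile, tell the curator that local deer may well supply both species.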